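Dear colleague,

Seeing embryonic neurons scattered evenly over stripes of a guidance protein, a hasty reader would call them insensitive, especially when neighbouring cells avoid those stripes. Yet with about fivefold more protein they gather on them. The lower dose probably signals too faintly to stop them moving.

One responder's success, then, doesn't show that a dose is enough for another.

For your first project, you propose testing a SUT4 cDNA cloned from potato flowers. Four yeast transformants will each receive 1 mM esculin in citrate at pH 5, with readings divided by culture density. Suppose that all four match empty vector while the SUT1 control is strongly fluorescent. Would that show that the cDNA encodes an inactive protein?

Your SUT1 resembles the neurons that respond readily, and SUT4, with its lower affinity, those needing more. All four transformants could be negative for one reason, probably too little bound substrate, and you would abandon a good cDNA.

A functional SUT4 can give no signal above empty vector at 1 mM. This isn't everyone's experience, so please check by adding an 8 mM condition at pH 5, with its own empty-vector cells. Look for uptake that 20 mM sucrose partly blocks and that glucose and sorbitol largely spare. Should that also be blank, test radiolabelled sucrose before you write "inactive".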